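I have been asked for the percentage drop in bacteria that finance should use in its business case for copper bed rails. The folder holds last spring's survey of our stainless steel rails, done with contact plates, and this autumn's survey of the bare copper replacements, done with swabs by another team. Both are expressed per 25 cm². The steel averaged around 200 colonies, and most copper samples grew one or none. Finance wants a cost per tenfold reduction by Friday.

Dividing these counts would give over 99%, but the sampler changed along with the metal. That would hardly matter on steel, where the two methods nearly agree. On copper, contact plating can yield 100–1,000 times more colonies, probably because injured cells recover on gel but die during rubbing and vortexing. The whole apparent benefit could fit inside that gap.

I cannot simply multiply the swab counts, either. That range comes from limited laboratory work, and ward organisms may show less of a difference. I need new samples.

1. I will use both methods on separate, equal patches of both rail types, matching time since cleaning, usage, medium and incubation.
2. I will plate all the swab liquid and record blanks as below detection.
3. Within each method, I will calculate reduction = mean log10(steel count) − mean log10(copper count).

Finance will get two labelled costs, never an average. If they need something Friday, contact plates on the copper would at least match the spring method, though season would remain a confounder.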